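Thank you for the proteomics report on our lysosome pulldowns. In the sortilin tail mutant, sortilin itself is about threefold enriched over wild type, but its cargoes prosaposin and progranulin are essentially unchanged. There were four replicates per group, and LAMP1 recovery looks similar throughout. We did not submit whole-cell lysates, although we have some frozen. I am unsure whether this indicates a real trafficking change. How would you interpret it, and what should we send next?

Altered sortilin trafficking is plausible, but higher expression of the mutant would look the same. Similar LAMP1 recovery argues against a pulldown artefact. Unchanged cargo fits either explanation, since prosaposin and progranulin can also reach lysosomes through mannose 6-phosphate receptors and LRP1. Spare sortilin might also sustain delivery despite poor recycling.

Please send the frozen lysates, ideally 20 to 50 µg from each of the eight matching samples, on dry ice with the buffer composition. A sortilin blot would give you a quick preview.

- If total sortilin is also up threefold, abundance probably explains it, so compare expression-matched lines.
- If it is unchanged or lower, redistribution is likely, perhaps through failed retrieval to the Golgi. Confirm by costaining with LAMP1 and TGN46. To check for a hidden cargo defect, lower sortilin in both lines to a matched level at which wild type still delivers normally.

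Next time, also collect serum-free conditioned medium, since missorted cargo may be secreted.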